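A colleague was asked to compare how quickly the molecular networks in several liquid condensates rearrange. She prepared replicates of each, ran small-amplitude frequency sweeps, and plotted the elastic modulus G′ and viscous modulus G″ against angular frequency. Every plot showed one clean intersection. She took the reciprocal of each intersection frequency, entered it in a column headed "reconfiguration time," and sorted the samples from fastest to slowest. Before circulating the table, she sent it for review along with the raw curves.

Refit every sample with two Maxwell components, and sort the table by the slower time. The reciprocal of the crossover frequency is exact for a single component, but condensates often have both a fast mode, attributed to conformational motion, and a slow one, attributed to network reconfiguration. Once the fast mode's viscosity exceeds roughly a quarter of the slow mode's, that reciprocal can track the fast time, even with one clean intersection. Her entries could be severalfold to over tenfold too short, by different factors, so their order could also be wrong.

The revision has five steps.

1. Fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] simultaneously, summing over i = 0 and 1. Share the nonnegative viscosities ηᵢ and times τᵢ between the curves, require τ₀ < τ₁, and express ω in rad/s. Use logarithmic residuals and several starting guesses.
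2. Compare simpler models by their residuals and an information criterion. Fix τ₀ at zero if it is indistinguishable from zero, leaving η₀ω in G″. Keep a single component if that suffices.
3. Bootstrap over replicates, and confirm that 1/τ₁ falls inside the sweep. Measure lower frequencies if τ₁ is poorly constrained.
4. Check that η₀ + η₁ matches G″/ω at low frequency and roughly agrees with the viscosity from tracking embedded beads.
5. Tabulate τ₁ with its uncertainty, alongside τ₀ and η₀/η₁. Leave samples unranked where their differences fall within that uncertainty.

Her original column can stay under the heading "crossover time," as a lower bound on τ₁ under this model. The caption should say that the molecular meaning of each mode is inferred. Any sample that gels, ages rapidly, or shows a broad spectrum may have no single reconfiguration time to list.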